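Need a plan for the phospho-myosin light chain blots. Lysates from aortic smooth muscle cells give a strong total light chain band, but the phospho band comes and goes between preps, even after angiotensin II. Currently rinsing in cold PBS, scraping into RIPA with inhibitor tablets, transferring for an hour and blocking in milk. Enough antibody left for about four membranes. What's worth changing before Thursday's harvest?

Change the harvest first, since myosin phosphorylation can shift within seconds during rinsing and scraping. Aspirate the medium and immediately add ice-cold 10% TCA with 10 mM DTT. Scrape, pellet, wash three times with cold acetone, dry briefly and dissolve in 8 M urea sample buffer without boiling.

Replace milk, which can interfere with phospho-antibodies, with 5% BSA in TBST. Your strong total band suggests the transfer is fine.

Serum-starve from Wednesday, then compare TCA and RIPA on one membrane, using duplicate dishes with and without 100 nM angiotensin II for one minute. Include a calyculin A control (50 nM, ten minutes). If only that works, try fresh angiotensin and earlier-passage cells. If it's blank too, suspect the antibody.

Save the diluted primary at 4°C with 0.02% azide, as it usually survives several uses.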